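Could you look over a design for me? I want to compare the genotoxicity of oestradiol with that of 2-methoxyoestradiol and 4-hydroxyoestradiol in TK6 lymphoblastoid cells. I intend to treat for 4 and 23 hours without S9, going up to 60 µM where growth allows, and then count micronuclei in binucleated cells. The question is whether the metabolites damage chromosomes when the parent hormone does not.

Micronucleus counts for oestradiol in TK6 cells depend on the schedule: they stay negative after 4 or 23 hours of treatment, yet rise at 40 µM and above after 48 hours. Your design would make the parent look inactive and could lead you to blame the metabolites alone.

Keep both arms and add a third. Treat with vehicle or oestradiol, including 40, 50 and 60 µM, for 48 hours. Wash the cells, give them 23 hours in 4.5 µg/ml cytochalasin B, and harvest. Count sister flasks without cytochalasin B, and score doses at which cells manage more than about half the population doublings of the control. Expect little more cytotoxicity than at 23 hours.

Whether the metabolites are similarly slow is an open question. Because you want a direct comparison with oestradiol, however, I would put them through this arm too, each within its own tolerated range. Compare compounds within each schedule, and do not describe the parent as negative on the strength of the two shorter treatments.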